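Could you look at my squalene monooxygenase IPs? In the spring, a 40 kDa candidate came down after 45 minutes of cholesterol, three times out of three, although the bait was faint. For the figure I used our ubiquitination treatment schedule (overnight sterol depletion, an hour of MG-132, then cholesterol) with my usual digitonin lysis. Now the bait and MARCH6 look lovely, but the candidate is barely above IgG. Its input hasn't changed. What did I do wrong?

Your IP is probably fine, and my best bet is the MG-132. It can preserve a bait and increase one partner while weakening another, so lovely bait and MARCH6 bands don't overturn your spring result. I'd consider these causes in order:

1. MG-132 has weakened the interaction, so omit it and let the short cholesterol pulse limit bait loss. The mechanism is uncertain. An hour's block builds up ubiquitin conjugates that compete for shuttle factors and p97 cofactors, and it drains free ubiquitin. Stabilizing sterol pathway enzymes might also shift metabolites that control binding. None of this need change the candidate's input.
2. Overnight depletion, if new since spring, has shifted the timing. Starved cells may take longer to restore ER cholesterol, so return to your spring medium or sample at 20, 45 and 90 minutes.
3. Extra bait is saturating the antibody and crowding out the relevant pool. If much remains in the flow-through, use more antibody and beads.

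To separate these, run the spring and overnight conditions side by side, each with and without MG-132, keeping 45 minutes of cholesterol and one batch of digitonin. Blot for bait, candidate, MARCH6 and ubiquitin, and compare candidate signal relative to precipitated bait.

If omitting MG-132 restores the band, make the figure that way with two to three times more cells, plus IgG and no-cholesterol controls, and show ubiquitination separately with the inhibitor. Faint bait is expected when it is being degraded. If recovery stays marginal, crosslink with 1 mM DSP for 30 minutes before lysis.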